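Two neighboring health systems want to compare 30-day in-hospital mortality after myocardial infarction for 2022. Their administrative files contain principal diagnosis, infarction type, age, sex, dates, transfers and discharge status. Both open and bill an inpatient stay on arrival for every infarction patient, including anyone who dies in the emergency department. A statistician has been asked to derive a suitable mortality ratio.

An inpatient record arises when a patient reaches hospital and the encounter is billed as a stay. Mortality calculated from such records therefore describes whichever patients the billing rules let in.

Suppose E patients die in the emergency department and A others continue into hospital care, of whom B die there within 30 days. A system that bills all of them as inpatients reports (B + E)/(A + E). One that bills emergency deaths as outpatient visits reports B/A, which is lower for the same outcomes. Comparing those two would require restoring the missing deaths or excluding same-day stays from both.

Here, both systems open the stay on arrival and include emergency deaths. Each file already holds N = A + E cases and D = B + E deaths, so the ordinary rate D/N is appropriate. Adding emergency deaths would count them twice, and excluding same-day stays would discard information about early care for no benefit.

First, select cases with the same principal diagnosis codes, age limits and period. Apply one transfer rule to both files, such as retaining all transferred cases.

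Second, divide the cases into common age and sex groups. Within each group and system, divide in-hospital deaths within 30 days by cases, keeping the day of arrival.

Third, pool the two populations and calculate each group's share of all cases. These shares are the standard weights.

Fourth, multiply each group's mortality by its weight and sum the products within each system to obtain its standardized rate.

Fifth, divide one standardized rate by the other, and report both rates and their ratio with confidence intervals.

Finally, repeat the calculation within ST-elevation infarction, because the mix of infarction types may differ.

The ratio compares recorded hospital mortality. Attributing a difference to care quality would require more information about severity, coding, length of stay and deaths before reaching hospital.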